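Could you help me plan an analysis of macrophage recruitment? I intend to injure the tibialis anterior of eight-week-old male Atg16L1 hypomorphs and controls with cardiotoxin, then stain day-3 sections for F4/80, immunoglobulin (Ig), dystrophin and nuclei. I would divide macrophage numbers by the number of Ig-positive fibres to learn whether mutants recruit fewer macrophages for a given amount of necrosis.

Fix the denominator first, because it could create an apparent recruitment defect. At day 3, hypomorphs have many Ig-filled fibres outside the lesion with no infiltrate around them, while wild-types do not. Their dystrophin is displaced, so that stain won't distinguish them from dead fibres. They probably survive, since the region is free of Ig and has dystrophin at the membrane by day 6. That reading rests on the look of sections, without counts or tracking of single fibres.

1. Survey entire sections from both genotypes. Put Ig-positive fibres in a separate leaky category if they have ordinary size and shape, peripheral nuclei and no surrounding infiltrate.
2. Use damaged fibres within the infiltrated lesion as your provisional denominator. Expect roughly five times the wild-type density in mutants.
3. Add day-6 animals and uninjured mutants. In the outer region, look for small, centrally nucleated fibres above the uninjured level, and confirm any regeneration with embryonic myosin.

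If that region has been replaced, add the leaky fibres to your denominator. If it is intact, calculate macrophages per necrotic fibre without them.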